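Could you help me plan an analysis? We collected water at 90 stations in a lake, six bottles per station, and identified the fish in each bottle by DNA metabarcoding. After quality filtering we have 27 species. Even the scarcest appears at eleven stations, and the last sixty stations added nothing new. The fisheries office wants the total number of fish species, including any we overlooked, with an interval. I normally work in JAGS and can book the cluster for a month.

Treat stations as sites and bottles as visits in a multispecies occupancy model. Append all-zero species, give every species a binary inclusion indicator, and sum the indicators to obtain richness N. Use Beta(0.001, 1) for inclusion probability and normals with SD 2.25 for logit-scale community means.

Before booking the cluster, run a pilot. Average [1 − ψ(1 − (1 − p)^6)]^90 over its community distributions of occupancy ψ and detection p. This gives the fraction missed, which I expect is nearly zero.

That is when this setup mixes worst. The indicators can barely move, pushing R-hat for N past 1.5 or to infinity, and a month of computing may not help. Instead, start chains with different numbers of extra fish included, plot N for each, and assess the hyperparameters separately. Chains all started and stuck at 27 would only look precise. Report any lasting sticking with your interval.

Finally, confirm that N stays well below its ceiling, compare priors and covariates, and inspect the low end of fitted detectability. Fish your primers cannot amplify will escape every check.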